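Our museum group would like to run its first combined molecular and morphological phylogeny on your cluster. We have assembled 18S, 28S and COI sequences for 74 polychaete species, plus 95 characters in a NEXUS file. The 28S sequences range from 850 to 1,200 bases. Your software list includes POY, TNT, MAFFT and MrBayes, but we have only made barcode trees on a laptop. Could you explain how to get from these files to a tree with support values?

The simplest route is to align with MAFFT and analyze the combined matrix in MrBayes.

- Make species names identical in every file, since mismatches create extra tips.
- Align each gene separately, using E-INS-i for 18S and 28S to accommodate long insertions. Inspect the results, exclude ambiguous regions, and check that COI translates under the invertebrate mitochondrial code.
- Build a quick tree for each gene to catch contaminants.
- Join the genes and morphology into one mixed NEXUS file in Mesquite, coding absent genes and unsequenced ends as missing.
- Partition by gene, COI codon position and morphology. Use GTR plus gamma for DNA and Mk with variable coding for morphology, unlink the parameters, let rates differ, and set an outgroup.
- After a short test job, submit two runs of four chains for 20 million generations. Eight cores with MPI and 72 hours is a reasonable first request, with checkpointing on.
- Discard the first 25%, and check that the average standard deviation of split frequencies is below 0.01 and effective sample sizes exceed 200, extending if necessary. The sumt command then gives a tree with posterior probabilities, where 0.95 or more is strong support.

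For a parsimony comparison, use TNT with 1,000 jackknife replicates. POY aligns while it searches, which helps in exploring variable 28S regions, but it's slower and harder for a first project. It can also shift the alignment to fit your morphology and hide conflict, so if you try it, load COI and the ribosomal regions that align by secondary structure as prealigned, leaving only the ambiguous regions unaligned.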